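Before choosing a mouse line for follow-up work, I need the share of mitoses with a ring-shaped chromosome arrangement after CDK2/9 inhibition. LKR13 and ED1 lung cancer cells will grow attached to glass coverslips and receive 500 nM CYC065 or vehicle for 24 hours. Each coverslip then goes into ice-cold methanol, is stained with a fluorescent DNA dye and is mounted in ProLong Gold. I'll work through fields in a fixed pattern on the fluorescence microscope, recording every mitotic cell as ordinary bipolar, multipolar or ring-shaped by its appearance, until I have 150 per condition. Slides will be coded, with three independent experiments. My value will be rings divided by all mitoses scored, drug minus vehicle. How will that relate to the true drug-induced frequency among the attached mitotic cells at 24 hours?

The count begins with mitotic cells attached at 24 hours. Cells that have already died or floated away lie outside that population, so their absence causes no bias. Rounded mitotic cells can also be lost during fixation and staining, but this changes the proportion only if rings detach preferentially. If rings made up 10% of mitoses and were retained a fifth less often than the rest, the reading would still be about 8%. Direct immersion in cold methanol fixes cells quickly, leaving little opportunity for either selective loss or chromosome rearrangement. Dehydration and mounting flatten cells somewhat, but should not turn a bar of chromosomes into a ring.

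At the microscope, an ordinary metaphase plate viewed along its spindle axis could look like a ring. That requires a nearly vertical spindle, whereas cells attached to glass generally hold theirs roughly parallel to the surface, presenting the plate as a bar. Occasional tilted plates and normal prometaphase rosettes also occur with vehicle, so subtraction removes most of this background. To manufacture a ten-point excess, the drug would have to stand roughly one additional spindle in ten on end. That is possible, but there is no particular reason to expect it here.

Finally, fixed field order and coded slides limit selection of striking cells. Any drug-induced scarcity of mitoses lengthens the search without changing the denominator. As a rough illustration, 10% versus 2% with 450 mitoses per condition carries a 95% counting uncertainty of about three percentage points, before variation between experiments.

The drug-minus-vehicle value should therefore approximate the true induced frequency among attached mitotic cells, with no large systematic error expected in either direction. It is suitable for choosing between LKR13 and ED1, provided their difference exceeds the experimental scatter. It describes the share present at 24 hours, which reflects both how often rings form and how long they last.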